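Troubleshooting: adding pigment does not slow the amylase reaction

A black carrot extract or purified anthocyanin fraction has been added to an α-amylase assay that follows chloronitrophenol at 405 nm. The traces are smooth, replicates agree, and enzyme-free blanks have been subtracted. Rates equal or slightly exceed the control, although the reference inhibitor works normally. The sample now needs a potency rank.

Remeasure the rate by calorimetry before assigning a rank. These preparations can inflate the optical signal and conceal inhibition despite purification and blanking.

At 37 °C, inject enzyme once, to 5 nM, into 1 mM substrate with or without 100 µM pigment. Record baseline-corrected power to completion. Rate equals starting substrate concentration multiplied by power, divided by total heat. Inhibition gives a lower, longer trace with similar total heat.

Experience differs between labs, so check again at your optical concentration. If only calorimetry detects inhibition there, use its ranking.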